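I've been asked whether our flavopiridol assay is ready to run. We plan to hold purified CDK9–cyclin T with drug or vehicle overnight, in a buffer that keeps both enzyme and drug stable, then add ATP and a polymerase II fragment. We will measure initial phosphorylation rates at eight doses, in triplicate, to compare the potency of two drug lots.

A long exposure with one reading at the end makes me pause, since responses can wane under a familiar challenge. People repeating a social stress test may no longer brood afterwards, possibly because the novelty has gone. In zebrafish, CDK9's target can regain its phosphorylation despite fresh flavopiridol daily, and gata4 can go from reduced to elevated. There I would measure activity and RNA both early and at harvest.

But adaptation needs something able to respond, by making more kinase, say, or engaging another. My tubes contain purified proteins, with no gene expression. The plan is ready, and I'll run both lots side by side and fit the curves as usual.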